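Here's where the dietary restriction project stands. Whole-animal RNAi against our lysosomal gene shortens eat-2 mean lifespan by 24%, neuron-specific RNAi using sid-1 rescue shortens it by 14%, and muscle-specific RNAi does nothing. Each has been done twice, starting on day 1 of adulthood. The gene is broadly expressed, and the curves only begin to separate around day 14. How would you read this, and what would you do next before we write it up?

The gene supports late-life survival in eat-2, but neither a neuronal role nor specificity to dietary restriction is established. If rab-3 drives your sid-1, it can turn on in the intestine from about day 5, which might explain the whole 14%. Separation at day 14 is unsurprising, since few worms die earlier.

1. Verify tissue specificity and muscle knockdown with a tagged allele on days 1, 5 and 10, including unrescued sid-1 controls. If the RNAi leaks, use a neuronal degron validated in old worms.
2. Test the intestine with nhx-2p::rde-1 rescue, since ordinary feeding RNAi largely spares neurons and your 24% probably arises elsewhere. No effect despite verified knockdown favors neurons.
3. Run the knockdowns in matched fed and eat-2 backgrounds, and test the interaction. Similar proportional shortening in both suggests a general survival requirement.
4. Add a blinded third replicate with about 100 worms per group, and confirm with bacterial dilution, because eat-2 can alter RNAi intake.

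Do the first three before writing, as they determine your main claims.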